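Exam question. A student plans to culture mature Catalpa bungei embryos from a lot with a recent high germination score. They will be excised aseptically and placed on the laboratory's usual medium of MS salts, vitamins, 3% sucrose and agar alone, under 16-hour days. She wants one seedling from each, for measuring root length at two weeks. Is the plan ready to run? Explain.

Model answer. Dead seed is an unlikely problem, given the recent germination score.

Applying a general-purpose recipe to a particular species does invite a question, since such recipes have exceptions, and these embryos supply one. When induced to form callus with 2,4-D and little cytokinin, they give brown tissue that dies. Somatic embryogenesis instead starts from green, compact callus raised with plenty of benzyladenine, followed by transfers to DKW medium and back to MS.

Although its mechanism is unknown, that failure belongs to callus induction under a particular hormone regime. This plan contains neither the regime nor a callus stage. A mature embryo already has its root and shoot meristems, and needs only to germinate. The student should use the hormone-free medium as planned and measure the roots at two weeks.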